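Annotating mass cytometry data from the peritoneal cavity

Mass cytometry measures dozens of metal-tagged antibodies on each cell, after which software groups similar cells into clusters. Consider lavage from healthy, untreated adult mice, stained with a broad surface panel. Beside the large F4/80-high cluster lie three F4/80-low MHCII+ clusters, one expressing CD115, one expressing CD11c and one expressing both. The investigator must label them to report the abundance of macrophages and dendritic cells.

A single cluster need not represent a single lineage. Cells bearing both CD115 and CD11c comprise monocyte-derived macrophages and apparent conventional dendritic cells, so labeling them by CD115 overstates macrophages at the expense of dendritic cells. Including CD64 and CD206 does not remove the ambiguity. Instead, apply metal-tagged anti-RELMα after fixation and permeabilization, with a control omitting that antibody. In each animal, assign the cluster's positive cells to macrophages and its negative cells to dendritic cells. Support for this division is limited to steady state and can be checked through CCR2 or Flt3L dependence.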